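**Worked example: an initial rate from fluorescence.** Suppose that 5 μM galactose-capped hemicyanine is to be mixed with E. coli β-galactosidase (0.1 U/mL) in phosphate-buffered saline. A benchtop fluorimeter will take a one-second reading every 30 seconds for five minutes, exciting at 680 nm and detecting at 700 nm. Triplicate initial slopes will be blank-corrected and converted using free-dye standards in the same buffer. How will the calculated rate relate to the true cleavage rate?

The conversion assumes that a mole of dye fluoresces equally in the reaction and in the standards. Both contain the same dye in the same buffer, so ionisation, quantum yield and instrument response cancel. Scatter from the narrow 20 nm wavelength gap is essentially constant and does not affect the slope.

The main unmatched component is uncleaved probe, which could absorb light in the reaction but is absent from the standards. Blank subtraction would not correct that attenuation. However, capping the phenol shifts absorption to shorter wavelengths, leaving only a tail at 680 nm and less at 700 nm. A roughly estimated absorbance of 0.01 to 0.05 in a 1 cm cell would cost about 1 to 6% of the signal, whereas a 20% error would require a combined absorbance near 0.2. Absorption by the product itself is reproduced in standards of matching concentration. The enzyme, at roughly nanomolar concentration, is too scarce to bind an appreciable share of the dye.

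Substrate depletion also deserves a check. An activity of 0.1 U/mL nominally means 100 μM per minute, but that refers to a reference substrate near saturation under optimal conditions. Turnover of a bulky probe at 5 μM in PBS should be much slower. Curvature could still appear within five minutes, in which case a line through all the points would read low. This would be visible in the trace, and an initial slope uses only the early portion.

The calculated rate should therefore closely approximate the true initial cleavage rate under these conditions, with any optical bias probably only a few percent downward. It equals the blank-corrected initial slope divided by the calibration slope in fluorescence per μM. The fit should cover about the first 10% of conversion, or 0.5 μM product, with the enzyme diluted if too few readings fall in that range.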